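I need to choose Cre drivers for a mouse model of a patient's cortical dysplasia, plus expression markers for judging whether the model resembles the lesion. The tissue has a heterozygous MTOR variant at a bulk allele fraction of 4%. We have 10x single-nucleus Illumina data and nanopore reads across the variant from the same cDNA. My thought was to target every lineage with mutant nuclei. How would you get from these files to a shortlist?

First, require that each nanopore molecule used to choose a lineage also appears in the Illumina data. Barcode matching and consensus alone can greatly overcall mutants, and you could end up breeding mice for a lineage that never had the variant. Chimeras and tag errors are plausible but untested causes.

1. List the barcode and UMI pairs assigned to MTOR in the Illumina alignments of nuclei passing quality control.

2. Sort variant-spanning reads into a strict set matching a listed pair and a permissive set needing only the barcode. The strict set will lose some real molecules.

3. Separately for each, form UMI consensuses weighted by base quality, then genotype nuclei, preferably with a Bayesian model. Expect most nuclei to remain uncalled.

4. Calculate the expected mutant fraction as 2 × 0.04 × mean(1 − 0.5^n), where n is each genotyped nucleus's UMI count. That gives 4% to 8%. Sampling and capture can shift it, but a severalfold excess points to artifacts.

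5. Inspect lineages expected to be negative, such as endothelium, assuming the mutation arose after the germ layers separated. Raise read and UMI thresholds and repeat if you see a large overall excess or mutants in independently verified negative cells. Microglia are an open dispute among labs, so follow up surviving strict calls with DNA before deleting them. Single nuclei are best, because sorted pools can be impure.

6. Choose drivers from the types supported by strict calls. Mark those with few genotypes as undecided, since fewer calls alone can make a lineage look clean.

7. Find markers within the supported types by comparing permissive mutant and reference-only nuclei. The first group contains false calls and the second hides missed mutants, so retain genes whose direction holds under strict calling.

Evidence for this approach is limited, and the strict error rate is unknown. Confirm decisive findings by joint DNA and RNA profiling, if possible, before ordering mice.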